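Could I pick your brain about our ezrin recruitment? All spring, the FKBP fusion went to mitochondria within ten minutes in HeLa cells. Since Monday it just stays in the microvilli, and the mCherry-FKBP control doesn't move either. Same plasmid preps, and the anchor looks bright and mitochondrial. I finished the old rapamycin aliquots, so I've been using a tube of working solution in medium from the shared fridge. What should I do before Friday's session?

Get fresh rapamycin. It degrades in medium, and both constructs failing after the switch makes that fridge tube the clear suspect.

Dissolve new powder in dry DMSO at 1 mM, or borrow a proven frozen stock, and keep single-use aliquots at −20°C or below. Dilute into warm medium just before use, to your usual dose (typically 100 to 200 nM).

Before Friday, test one dish of anchor plus mCherry-FKBP. If it moves within minutes, discard your old dilutions and go ahead with ezrin. If it doesn't, try an independent stock, then check that the anchor tube really is the FRB version and thaw fresh HeLa cells. It's also worth warning whoever else uses that shared tube.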